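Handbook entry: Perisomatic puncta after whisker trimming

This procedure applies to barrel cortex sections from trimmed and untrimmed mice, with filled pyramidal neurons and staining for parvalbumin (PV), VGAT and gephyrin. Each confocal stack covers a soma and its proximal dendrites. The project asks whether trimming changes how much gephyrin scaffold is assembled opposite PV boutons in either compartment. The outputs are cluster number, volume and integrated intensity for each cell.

1. Confirm what is being measured. Requiring gephyrin distorts comparisons of PV synapse number, because more synapses lack detectable gephyrin on somata than on dendrites. This project measures the scaffold itself, so ordinary gephyrin segmentation is appropriate and needs no additional marker.
2. Stain both groups together and image with identical, nonsaturating settings, since intensity is an outcome.
3. Code the filenames so that treatment cannot influence scoring.
4. Segment gephyrin in 3D, setting size and intensity thresholds against background. Repeat with somewhat higher and lower thresholds, because small clusters drop out easily.
5. Keep clusters at the filled cell's surface that face a bouton containing PV and VGAT. This ties each cluster to the right neuron and input.
6. Offset the gephyrin channel and rescore, because crowded tissue produces some apposition by chance.
7. Summarize each compartment by cell and then by mouse, since the animal received the treatment.
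8. Label the results as PV-apposed gephyrin clusters. A decrease means less detectable scaffold and does not by itself show that synapses were lost.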